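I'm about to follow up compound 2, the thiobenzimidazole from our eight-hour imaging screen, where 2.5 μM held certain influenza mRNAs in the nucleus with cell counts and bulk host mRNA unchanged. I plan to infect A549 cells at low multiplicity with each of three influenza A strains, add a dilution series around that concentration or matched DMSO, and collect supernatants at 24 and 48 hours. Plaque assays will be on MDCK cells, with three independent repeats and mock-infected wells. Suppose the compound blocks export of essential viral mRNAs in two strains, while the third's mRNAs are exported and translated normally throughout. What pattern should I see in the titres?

Let's follow the virus through the experiment. An essential mRNA held in the nucleus makes little protein, so each infected cell releases fewer infectious particles. At low multiplicity, with the usual trypsin to permit spread, that shortfall compounds over successive rounds. The third strain has no such bottleneck.

We should consider whether the compound harms the cells, since eight hours of normal counts and bulk mRNA cannot guarantee health at 48 hours. To explain a tenfold or greater fall in yield, however, toxicity would need to remove or substantially impair much of the monolayer. That should also depress the third strain, which depends on the same cells and whose mRNAs we are supposing are exported and translated normally throughout. General toxicity is thus a poor explanation for a selective fall near 2.5 μM, although it could appear at the top doses. Reading viability in compound-treated mock wells at both times will locate that limit.

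We also carry some compound into the plaque assay. A thousandfold dilution takes 2.5 μM down to 2.5 nM, before the inoculum is removed or diluted further by overlay. Carryover could matter only for nearly undiluted samples, so it will not create the overall pattern.

We should therefore see dose-dependent reductions in titre for the two susceptible strains, while the third stays close to its own DMSO control across non-toxic concentrations. A fall of one or more logs at effective doses is a reasonable rough expectation, with the size depending on how complete the block is. It should be evident at 24 hours and persist at 48, widening if the controls are still growing or narrowing if they have plateaued. We compare each strain with its own control because their baseline yields may differ, and treat any fall in all three at the highest doses as probable toxicity. Mock wells should give no plaques.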